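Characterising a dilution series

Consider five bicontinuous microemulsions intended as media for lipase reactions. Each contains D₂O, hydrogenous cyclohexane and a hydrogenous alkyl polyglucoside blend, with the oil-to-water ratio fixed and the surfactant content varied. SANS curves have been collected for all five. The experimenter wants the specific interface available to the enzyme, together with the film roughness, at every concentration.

Start with the peak, which is more dependable than the tail. A Teubner–Strey fit gives the period d and correlation length ξ. The conventional tail model assumes a single blurred boundary, whereas bulky sugar heads probably contribute extra film-like scattering. A convincing fit can therefore understate roughness t and overstate S/V. The explanation remains untested, so check every sample.

Subtract an independently established background and fit I = Kq⁻⁴exp(−q²t²). The decisive test is whether q⁴exp(q²t²)I forms a plateau. A rise that persists under reasonable adjustments of background and t invalidates the model, and narrowing the window only conceals it.

Evaluate Q = ∫q²I dq consistently, then S/V = πφ(1−φ)K/Q, where φ is the oil fraction excluding surfactant. The quantity (d/2)(S/V)/[φ(1−φ)] should be about 6–7, and higher values point to exaggerated area. Across the series, log d against log(S/V) should have slope −1, once samples with pronounced shoulders are excluded.

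Tabulate S/V and t as apparent for samples with plateaus. For the rest, give d and ξ, optionally adding the model-dependent estimate S/V ≈ 14φ(1−φ)/d.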